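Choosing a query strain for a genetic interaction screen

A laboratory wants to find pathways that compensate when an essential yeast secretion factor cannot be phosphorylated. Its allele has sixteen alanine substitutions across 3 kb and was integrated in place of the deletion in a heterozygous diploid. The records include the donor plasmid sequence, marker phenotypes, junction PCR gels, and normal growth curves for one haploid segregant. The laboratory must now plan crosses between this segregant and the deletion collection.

Every cross will inherit whatever allele the query really carries, and these records do not establish it. They describe the donor DNA and the marker's position. Substitutions can vanish during integration, probably by recombination or repair involving the diploid's wild-type chromosome. A query with restored sites may need no compensating pathway, so the screen could miss the very interactions being sought.

Before crossing, amplify the whole gene from the intended query and from segregants of other independent transformants, and sequence it. Accept a strain only if all sixteen substitutions read cleanly, without mixed peaks. No dependable loss rate is known, so one good isolate cannot vouch for another. Also confirm four-spore viability and 2:2 segregation of the marker.

If complete integrants keep failing to appear, construct a deletion haploid supported by the mutant gene, with its own promoter, on a centromeric plasmid. Do this by sporulating the plasmid-bearing diploid, and then verify the sequence again. Select for both deletion and plasmid throughout the screen, and run a parallel query with wild type on that vector.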